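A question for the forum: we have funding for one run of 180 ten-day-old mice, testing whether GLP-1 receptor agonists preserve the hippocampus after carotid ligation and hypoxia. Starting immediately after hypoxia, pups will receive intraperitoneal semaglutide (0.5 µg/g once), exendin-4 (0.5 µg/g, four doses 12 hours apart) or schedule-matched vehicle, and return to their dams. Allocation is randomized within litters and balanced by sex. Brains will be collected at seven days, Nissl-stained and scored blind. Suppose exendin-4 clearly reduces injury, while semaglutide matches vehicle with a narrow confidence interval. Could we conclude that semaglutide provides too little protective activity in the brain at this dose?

Your narrow interval would make inadequate power an unlikely explanation, and the exendin-4 result would show that the model can detect protection. Randomization within litters, sex balance and blind scoring deal with the obvious biases. Four injections involve more handling than one, but comparing each drug with its own vehicle schedule covers that. Poor brain entry or insufficient duration would not undermine your wording either, since both are ways of providing too little activity in the brain.

The harder problem is that the drugs also change the pup's condition. Your semaglutide dose is about 120 nmol/kg, well above doses that suppress feeding in adult mice. Ten-day-old pups depend on suckling for both energy and water, and treated pups will compete with vehicle littermates whose appetite is intact. Reduced intake could cause dehydration and low glucose while the lesion is developing. Semaglutide could then protect the hippocampus directly while worsening injury systemically, leaving a precisely estimated net effect of zero.

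Exendin-4 also suppresses feeding, but its success would not exclude this. It clears much faster, so pups may feed between doses, whereas albumin-bound semaglutide acts continuously through early recovery. Either drug might also lower body temperature, which is itself protective, so exendin-4's benefit need not be wholly direct. The size of these effects in neonates is an extrapolation, and close cancellation requires some coincidence, but modest protection could plausibly be hidden. Nissl sections at seven days cannot separate these explanations.

With only one run, I would build in a standard regimen of warmth and supplemental feeding across all arms for the first two to three days, and record weight, glucose, temperature and deaths to establish whether the groups stayed comparable. If they did, your interpretation would be reasonable. As the design stands, you could conclude that this semaglutide regimen gives no appreciable net protection, but attributing that to insufficient activity in the brain would risk dismissing a drug whose benefit was masked.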